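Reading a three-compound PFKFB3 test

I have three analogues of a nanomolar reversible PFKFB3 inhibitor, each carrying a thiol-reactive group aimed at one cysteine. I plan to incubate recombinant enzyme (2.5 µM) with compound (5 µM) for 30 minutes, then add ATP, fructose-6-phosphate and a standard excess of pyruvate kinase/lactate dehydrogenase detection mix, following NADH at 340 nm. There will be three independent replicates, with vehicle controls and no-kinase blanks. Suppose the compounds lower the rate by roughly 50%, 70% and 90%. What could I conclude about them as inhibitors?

The obvious reading is that all three analogues inhibit PFKFB3, with the 90% compound the most effective under these conditions, provided the differences exceed replicate scatter.

Pyruvate kinase and lactate dehydrogenase contain cysteines, so could the compounds be suppressing detection instead? They would have to destroy most of the coupling activity, because an enzyme in excess can be partly lost without changing the measured rate. Yet these enzymes miss the preincubation and meet at most 5 µM compound, some already bound to PFKFB3, only during the readout. For a typical warhead reacting with an untargeted cysteine at roughly 1 M⁻¹ s⁻¹ or less, that means under 1% modification in ten minutes. Even tenfold greater reactivity would leave the excess essentially intact.

The straightforward reading therefore holds. A single concentration and time point does not give potency or distinguish covalent from reversible binding, but you can conclude that the compounds inhibit PFKFB3 by about 50%, 70% and 90% after 30 minutes at a twofold molar excess.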